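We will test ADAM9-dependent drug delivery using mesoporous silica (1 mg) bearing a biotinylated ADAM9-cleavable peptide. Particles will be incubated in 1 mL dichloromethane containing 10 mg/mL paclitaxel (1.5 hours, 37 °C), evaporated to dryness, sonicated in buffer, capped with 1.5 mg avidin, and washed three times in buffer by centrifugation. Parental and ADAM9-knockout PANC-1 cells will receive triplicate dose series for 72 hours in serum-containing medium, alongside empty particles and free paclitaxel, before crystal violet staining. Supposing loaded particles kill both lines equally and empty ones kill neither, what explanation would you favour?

Let's follow the mass first. We put 10 mg of paclitaxel with 1 mg of silica and evaporate the solvent, so all the drug stays in the tube. With a pore volume of roughly 1 mL/g, the silica can hold about 1 mg at the very most. Around 9 mg or more must dry outside the pores.

Do our washes remove it? Paclitaxel dissolves in buffer at roughly a microgram per millilitre, so three small washes dissolve only micrograms. Sonication disperses the solid, and centrifugation brings it down with the silica. Even if we lost 99% of it during handling, a well given 1 µg/mL silica would receive about 100 nM uncapped drug, enough to affect these cells strongly. That solid will dissolve on dilution into serum-containing medium regardless of ADAM9.

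We could also have leakage past intact caps or desorption over 72 hours. Either could kill, but they draw on a much smaller reservoir, and perfect caps would leave the result unchanged. Likewise, another protease might cut the linker in knockout cells, but we need no cleavage to explain the killing. Harmless empty particles tell us only that the toxicity comes from the drug.

So we should favour solid, unencapsulated paclitaxel carried through the washes, which means ADAM9 gating has not really been tested. We can check by running the same loading and washing without silica, which should leave a pellet that kills both lines. Then we should reload with far less drug, remove the loading solution before drying, and confirm by HPLC that little drug emerges in serum-containing medium until ADAM9 is added. With that preparation, a non-cleavable linker control can distinguish leakage from cleavage by other proteases.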